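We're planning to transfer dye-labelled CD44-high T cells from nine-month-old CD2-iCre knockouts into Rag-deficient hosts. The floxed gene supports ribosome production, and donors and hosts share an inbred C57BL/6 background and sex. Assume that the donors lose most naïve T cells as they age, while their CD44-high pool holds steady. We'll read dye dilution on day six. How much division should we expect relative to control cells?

Rejection is the first concern with most transfers, but your matched donors and hosts make it unlikely. Consider instead that you are picking the one population that prospers after a change that ought to hinder growth. Such a population may prosper because it was never changed. Even very rare exceptions can come to dominate when their neighbours dwindle and leave them room.

In your donors, the exceptions would be T cells with an unrecombined allele, which gain CD44 as they expand. If they have taken over, expect division close to that of controls. You could easily misread this as evidence that mutants become memory cells and stop needing the gene.

I can't promise that outcome with your driver. With CD4-Cre, though, a CD44-high pool that outlasts the naïve one can be almost entirely undeleted, among CD4 cells, CD8 cells or both, and sometimes in young mice whose CD44-high frequencies look ordinary. I would suspect that first.

Before transferring anything, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of both lineages from young and old donors, and distinguish floxed from deleted alleles by genomic PCR. Then transfer young naïve cells with verified deletion, checking homing on day 2 and division on days 4 to 7. If these cannot divide, they are unlikely to have built the old pool. If that pool carries the intact gene, report it as undeleted cells replacing lost mutants.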